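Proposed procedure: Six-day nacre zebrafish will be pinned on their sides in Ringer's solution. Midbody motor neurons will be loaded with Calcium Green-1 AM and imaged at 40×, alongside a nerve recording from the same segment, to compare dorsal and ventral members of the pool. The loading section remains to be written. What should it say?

Comments: These cells project beyond the structure that houses them. Supplying a label only at such outlying endings can single out their owners, whereas opening the structure invites other cells in.

Motor axons probably carry dye inward from the muscle. Deep dissection could therefore cost you both labeling and the nerve signal, and add interneurons that distort the comparison.

Skinning alone should label most of the local pool, with few sensory neurons and roughly 5% off-target cells, although support is limited and comes from another dye. Write the section this way.

1. Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), then dilute fiftyfold in Ringer's.
2. Under 0.02% tricaine, skin both sides of the midbody without cutting muscle.
3. Incubate for a whole hour, away from light.
4. Wash thoroughly, paralyze, and rinse out the anesthetic before recording.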